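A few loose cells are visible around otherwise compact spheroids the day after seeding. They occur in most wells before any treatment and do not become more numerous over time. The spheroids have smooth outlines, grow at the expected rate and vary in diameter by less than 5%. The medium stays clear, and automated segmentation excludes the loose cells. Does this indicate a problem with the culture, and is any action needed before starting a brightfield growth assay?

No, this is normal, and you can start the growth assay as planned. A few cells commonly fail to join the spheroid during aggregation. Smooth outlines, expected growth, clear medium and less than 5% variation in diameter all indicate a healthy, uniform culture.

Leave the loose cells where they are. Your segmentation already excludes them, and washing would risk damaging or losing spheroids. Take a baseline image just before treatment so that each well can be normalized to its own starting size, and keep the imaging and segmentation settings the same throughout.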